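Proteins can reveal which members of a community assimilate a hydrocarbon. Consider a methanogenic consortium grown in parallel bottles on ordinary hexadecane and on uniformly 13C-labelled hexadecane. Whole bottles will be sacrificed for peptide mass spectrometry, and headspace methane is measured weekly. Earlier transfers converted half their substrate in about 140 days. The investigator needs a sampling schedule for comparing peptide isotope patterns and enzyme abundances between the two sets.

Each set should be sacrificed when it reaches the same fraction of its theoretical methane yield, whatever its age. Subtract the methane in substrate-free bottles, then divide the remaining moles by 12.25 times the moles of hexadecane supplied. Here, collect cells as that fraction reaches 0.5.

Collecting everything on day 140 seems reasonable because carbon kinetic isotope effects amount to a few percent. Yet growth on almost fully labelled hexadecane can trail by many weeks. The labelled cells might then contain little heavy protein, and differences in enzyme abundance could merely reflect growth stage. Reserve up to twice the usual time, or 280 days.

Where gas monitoring is unavailable, sacrifice single controls at 0.9, 1 and 1.15 times the usual duration, and single labelled bottles at 1.05, 1.4 and 1.7 times. Determine residual alkane before protein extraction and compare bottles with similar conversion.

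These factors are planning estimates for an unexplained delay with limited documentation. A culture's own methane curves on both substrates should supersede them.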